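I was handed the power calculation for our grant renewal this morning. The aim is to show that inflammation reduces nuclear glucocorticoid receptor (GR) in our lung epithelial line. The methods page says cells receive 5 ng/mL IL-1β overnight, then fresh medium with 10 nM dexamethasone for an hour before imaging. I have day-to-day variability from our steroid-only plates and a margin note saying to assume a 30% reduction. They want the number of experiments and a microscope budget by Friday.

Plugging in 30% would give a confident budget for detecting an effect this protocol probably won't produce. That figure belongs to overnight IL-1β that continues through the steroid hour. Our fresh medium removes it, so I should expect about 100% of the steroid-only signal. Inhibition seems to require both earlier exposure and ongoing signaling, and I can't count on modest receptor depletion to bridge the washout.

1. I'll write out the medium in each phase, for our protocol and for the source of the margin note. "Sustained" can mean pretreatment plus co-treatment.

2. I'll ask to add 5 ng/mL IL-1β to the challenge medium. This matters more than any statistical refinement, because only then can I plan around 70% of control.

3. I'll cost four steroid-treated arms with identical medium changes: steroid only, pretreatment only, co-treatment only and continuous. Vehicle and cytokine-only wells go in too.

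4. Each arm becomes 100 × its nuclear intensity / steroid-only nuclear intensity. I'll power the continuous versus steroid-only comparison, counting independent experiments as replicates. We'll also estimate (continuous − pretreatment only) − (co-treatment only − steroid only), where a negative value means more than additive inhibition.

5. We'll report nuclear and cytoplasmic intensities separately and measure total GR, since receptor loss could contribute alongside altered transport.

6. If the group cares about persistence, that needs its own series of intervals between washout and challenge.

The budget should also cover confirming a positive result by fractionation and immunoblotting, cytokine titration, and reversal with 1 µg/mL IL-1 receptor antagonist. For function I'll include FKBP51, TTP and IRF8, because GILZ and DUSP1 may be spared.

The evidence behind my expectations covers one line and one washout schedule, and it leaves room for a small lasting decrease. I'll mark the replicate number as provisional until a pilot compares washout with a continuous arm that shows inhibition.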